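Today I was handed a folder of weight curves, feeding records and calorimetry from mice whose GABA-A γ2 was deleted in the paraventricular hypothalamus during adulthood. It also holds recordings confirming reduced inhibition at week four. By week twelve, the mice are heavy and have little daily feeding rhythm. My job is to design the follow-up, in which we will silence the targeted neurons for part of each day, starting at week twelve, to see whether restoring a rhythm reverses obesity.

My rescue needs living neurons, and nothing in this folder shows that they remain at week twelve. Adult γ2 loss can kill them from around week eight despite convincing early recordings. A lesion would explain these curves, and a failed rescue would then tell me nothing about rhythm.

Before choosing doses, I need sections from weeks four, eight and twelve, with Cre-injected wild types for comparison. I will stain for cleaved caspase-3 and count neurons without using the viral label. Counts matter because cells already cleared leave no caspase signal. I will also align the onset of weight gain with the histology. The share of obesity due to cell death is unknown, so I cannot subtract it.

If cells are disappearing, I will build the rescue on adult replacement, using floxed mice with a Cre-activated constitutive γ2 copy. I must confirm near-normal, unvarying protein at four times of day, inhibitory currents that persist equally day and night, and survival through the end of treatment. Then timed silencing has something to act on.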